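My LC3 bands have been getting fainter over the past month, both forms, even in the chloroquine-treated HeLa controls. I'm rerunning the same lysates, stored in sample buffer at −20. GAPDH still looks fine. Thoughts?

My best bet is that the LC3 is deteriorating in your stored lysates. It is notoriously sensitive to storage and repeated freezing and thawing, even in SDS sample buffer. LC3-I usually goes first, but both forms can fade while GAPDH holds up.

Make a fresh HeLa control (50 µM chloroquine overnight), lyse with protease inhibitors, heat for five minutes at 95 °C and run it that day beside an old one. If only the fresh lysate is strong, storage is the problem. Repeat any experiments you need to quantify, since the loss may differ between tubes.

If both are faint, suspect the primary antibody, especially if you have been reusing one dilution all month. Make it fresh, then try another vial. Failing that, check the transfer, because LC3 can pass through a membrane that retains GAPDH. Use a 15% gel, 0.2 µm PVDF and fresh buffer with 20% methanol, and wet transfer for about 45 to 60 minutes at 100 V with cooling.

In future, blot for LC3 within a day or two of harvest and keep the remainder in single-use aliquots at −80 °C, without repeated boiling.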